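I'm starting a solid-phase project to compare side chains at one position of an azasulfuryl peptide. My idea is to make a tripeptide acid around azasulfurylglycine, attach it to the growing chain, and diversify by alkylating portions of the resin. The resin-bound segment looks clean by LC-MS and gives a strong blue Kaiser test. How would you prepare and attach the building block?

Build it as an N-terminal Alloc, tert-butyl ester, and block the sulfonyl-bound hydrazide nitrogen using Fmoc-OSu and sodium carbonate. Activating the unblocked acid can transfer mainly the N-terminal residue, losing the other two while still consuming your amine.

Next, cleave the ester with TFA and couple for 18 hours in DMF (acid, diisopropylcarbodiimide and HOBt, 1.25 equivalents each). Cap with acetic anhydride, strip Fmoc with 20% piperidine, and alkylate.

The supporting evidence is narrow, so verify full-length product by LC-MS of a cleaved sample before dividing your resin.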